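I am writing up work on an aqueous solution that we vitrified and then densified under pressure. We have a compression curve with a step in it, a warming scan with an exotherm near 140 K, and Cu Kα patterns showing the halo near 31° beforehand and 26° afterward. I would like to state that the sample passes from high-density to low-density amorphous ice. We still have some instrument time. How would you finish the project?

Data like yours arise in two ways. A dense glass may convert into a distinct low-density glass, as water does. Alternatively, a solute-dominated glass may store compression while cold and lose it once its molecules can move. Both can happen near 140 K with similar halo shifts, so your assignment is provisional for now. The strongest evidence will be whether the dense state has a lower glass transition of its own.

Start by making several concentrations, with pure water and a concentrated solution as anchors. To make the dense state's transition visible, bring each to 175 K at 1.9 GPa, lower the pressure to 0.15 GPa at 140 K, and quench.

Next, heat at 30 K/min until just past the exotherm, stopping short of crystallization. Hold near 128 K for 30 minutes to bring out any weak low-density transition, then cool and reheat.

Enlarge the two curves. Taking LiCl as a guide, polyamorphism gives a first-scan transition near 120 K, followed by a spike and the exotherm. Relaxation gives one large transition near 140 K both times, like the concentrated anchor. Never decide from reheating alone, since some preparations show a large 140 K step there despite being polyamorphic.

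Then vary the heating rate q from 10 to 50 K/min. Fit the onsets Tg to ln q = constant − E/(R·Tg), with R the gas constant. Expect activation energies E of roughly 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol where solute dominates.

Finally, take patterns about every 2 K. Look for a jump with two coexisting halos, or the steady drift over about 10 K that favors relaxation. Broad halos can blur a jump, so calorimetry must agree.

If relaxation fits, replace your proposed statement with continuous relaxation toward the ambient-pressure structure. Findings differ between groups, so check where your own preparation loses the lower transition.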